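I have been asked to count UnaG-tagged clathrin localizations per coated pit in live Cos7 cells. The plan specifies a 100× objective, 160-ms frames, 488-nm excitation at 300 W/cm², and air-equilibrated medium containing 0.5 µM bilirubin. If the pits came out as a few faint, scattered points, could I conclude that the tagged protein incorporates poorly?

This count only includes flashes bright enough to detect. When a light-driven reaction ends each flash, anything that speeds the reaction leaves fewer photons, and real molecules slip below threshold.

For UnaG, that reaction is oxidation of its bilirubin, and my medium has plenty of oxygen. The off-rate in air is about 0.10 times the intensity, or 30 per second. A typical flash would last about 33 ms, while each frame gathers background for 160. I would undercount, and might discard a perfectly good construct.

My instinct says that removing oxygen would stop the blinking and suffocate the cells, but with a scavenger and bilirubin, blinking persists for over 15 minutes. Switching off slows about fivefold, so events are brighter. Cos7 cells also live for more than three hours after up to 15 minutes of this light, probably because fewer reactive oxygen species form.

So I will use phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8, adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and the bilirubin at the last moment. Before judging the construct, I will compare photon counts with and without the enzymes, looking for a rise to about 1,200 per event.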